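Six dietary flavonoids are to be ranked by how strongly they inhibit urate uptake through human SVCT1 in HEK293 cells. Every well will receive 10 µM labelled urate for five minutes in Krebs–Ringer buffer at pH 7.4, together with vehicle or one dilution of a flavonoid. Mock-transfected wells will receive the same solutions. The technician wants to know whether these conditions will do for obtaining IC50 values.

**1. When does an SVCT1 urate assay outgrow neutral buffer?**

It does so when a saturation curve calls for millimolar urate, which dissolves poorly at pH 7.4. In that situation pH 10 deserves a trial, since SVCT1 in these cells can sustain about the same five-minute tracer uptake there.

**2. Does this experiment meet that difficulty?**

It does not. The dilution series belongs to the flavonoids, while urate stays at 10 µM and dissolves easily. Making the buffer alkaline would bring no benefit, and the resulting potencies would describe inhibition at pH 10. Neutral buffer is the right choice for this inhibition assay.

**3. How should the ranking be obtained?**

The technician should confirm that uptake is linear over five minutes and subtract the corresponding mock value from each measurement. Remaining activity is 100 × net uptake with flavonoid/net uptake with vehicle. Fitting that percentage against log inhibitor concentration gives each IC50. He should go ahead at pH 7.4 and rank the compound with the lowest IC50 as the most potent.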